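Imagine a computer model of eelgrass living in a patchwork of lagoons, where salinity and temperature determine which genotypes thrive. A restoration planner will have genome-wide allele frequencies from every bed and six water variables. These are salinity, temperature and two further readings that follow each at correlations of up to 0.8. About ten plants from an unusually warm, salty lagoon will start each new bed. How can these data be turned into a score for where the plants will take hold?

**Start with selection.** Local adaptation makes some allele frequencies vary with the environment, while drift and shared ancestry add other patterns. A linear approximation for centered data is

Y = XBᵀ + UVᵀ + E.

Y contains frequencies at L SNPs, X contains scaled environments, and B contains each variable's effect on each SNP. UVᵀ represents population structure through K latent factors, and E is residual noise.

**Move the plants.** Let d be the environmental difference between destination and source, scaled like X. The frequency change associated with that move is Bd.

**Summarize the mismatch.** Squaring these changes and averaging over SNPs gives

(Bd)ᵀ(Bd)/L = dᵀBᵀBd/L.

This is the geometric genomic offset. A small value suggests that the founders already resemble a population suited to the destination.

**Decide how to estimate B.** The first equation invites fitting all six variables at once. Yet in patchy simulated landscapes, doing so with drivers and correlated proxies can sacrifice around a third of the explained variation in establishment. The score can then trail simple Euclidean environmental distance. Estimating each column separately predicts better, and you should expect the same in this lagoon model.

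That choice does not follow from the algebra. A joint model might split effects erratically among similar variables, or credit residual ancestry to the wrong ones, but neither explanation is confirmed.

**Carry out the calculation.**

1. Keep all SNPs above 1% minor allele frequency, without selecting outliers.
2. Choose K from a genetic principal component analysis.
3. For each variable k, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in LEA.
4. Assemble the results into the L × 6 matrix B.
5. Evaluate dᵀBᵀBd/L for every lagoon.

**Check the scope.** The improvement is unproven for natural beds and for variable sets that omit the drivers. This planner has a simulation containing both drivers, with equally many proxies each, and should fit separately and plant the lowest-scoring lagoons first.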